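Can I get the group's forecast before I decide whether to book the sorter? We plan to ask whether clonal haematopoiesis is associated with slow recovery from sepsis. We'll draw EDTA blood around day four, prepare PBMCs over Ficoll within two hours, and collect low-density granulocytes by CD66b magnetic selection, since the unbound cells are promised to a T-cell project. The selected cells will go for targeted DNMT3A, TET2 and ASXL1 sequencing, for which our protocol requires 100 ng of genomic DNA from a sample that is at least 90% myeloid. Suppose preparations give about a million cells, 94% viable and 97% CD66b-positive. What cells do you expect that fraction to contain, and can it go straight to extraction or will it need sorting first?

Around day four of sepsis, the Ficoll interface is likely to hold many granulocytes. Emergency granulopoiesis releases buoyant immature cells, and activation lowers the density of mature neutrophils. CD66b selection should collect both, giving myelocytes, metamyelocytes, bands and segmented cells in proportions that vary between patients.

All of these are myeloid, so 97% clears the 90% requirement. A million diploid cells contain about 6 µg of DNA, and even 10% recovery would provide six times the required input. The straightforward answer is to extract directly.

For that to be wrong after a competent preparation, the CD66b percentage would have to overstate the myeloid share of the DNA. The most plausible route is sticky, activated granulocytes carrying lymphocytes in aggregates that are counted as positive events or gated out. However, lymphocytes would have to rise from at most three to more than ten in every hundred nuclei. That requires substantial hidden clumping, which is unlikely with EDTA blood, prompt processing and good viability, particularly as sepsis often depletes lymphocytes.

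Stray monocytes or eosinophils would do no harm, because they are myeloid too. Platelets and mature red cells contribute no nuclear DNA. The 6% dead cells are probably mostly granulocytes, whose DNA should still suit targeted sequencing, and selection beads are normally removed during extraction.

Mixed maturity would matter for an expression or functional study, but a somatic DNMT3A, TET2 or ASXL1 variant is inherited through every stage of granulocyte development. Allele fractions might differ somewhat between stages, yet the protocol asks only for myeloid DNA. Sorting would lose fragile cells to achieve a uniformity that this assay does not need.

My forecast is a fraction dominated by immature and activated mature neutrophil-lineage cells, with a few percent of other leukocytes. I would leave the sorter unbooked and send it straight to extraction, confirming the 100 ng by routine fluorometry. I am very confident that preparations like these will qualify, though much less sure of the balance between immature and mature cells.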